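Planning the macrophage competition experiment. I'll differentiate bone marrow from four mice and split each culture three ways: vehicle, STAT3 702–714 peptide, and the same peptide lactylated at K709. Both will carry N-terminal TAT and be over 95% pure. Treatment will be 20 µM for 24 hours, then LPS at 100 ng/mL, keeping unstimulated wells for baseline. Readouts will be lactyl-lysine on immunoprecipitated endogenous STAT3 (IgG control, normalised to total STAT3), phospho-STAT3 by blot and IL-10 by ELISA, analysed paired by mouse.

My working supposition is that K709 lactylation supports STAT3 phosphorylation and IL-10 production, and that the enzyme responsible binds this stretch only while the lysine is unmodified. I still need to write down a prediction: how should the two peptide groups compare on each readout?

Let's start with what the enzyme sees. On our supposition, the unmodified peptide is a decoy substrate that draws the enzyme away from endogenous STAT3. The lactylated peptide resembles product and doesn't bind, so it is our inactive comparator. It doesn't supply lactylation to the full-length protein.

Could TAT, or simply loading cells with peptide, suppress signalling? Cationic peptides can stress membranes and bind LPS, so we might see both groups shift from vehicle. But they share the tag and dose, and lactylation removes just one charge from a strongly positive molecule. To erase our comparison, the shared effect would have to nearly abolish the response, which is unlikely at 20 µM. Vehicle will show us any such shift.

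We also have Y705 inside this stretch, so the peptides might compete for kinases or, once phosphorylated, for the STAT3 SH2 domain. Again, both carry that tyrosine, and short unphosphorylated peptides are generally weak competitors, so we wouldn't expect this to dominate. Finally, cellular deacylases could convert some lactylated peptide into active decoy. That would narrow the gap, but conversion would need to be extensive to close it, and it wouldn't reverse the direction.

So we write down that, after LPS, the unmodified peptide should give less lactyl-lysine per total STAT3, less phospho-STAT3 and less IL-10 than the lactylated peptide, which should sit near vehicle on all three. The lactyl-lysine drop may be partial because the antibody also sees other sites on STAT3. Unstimulated wells should have little phospho-STAT3 or IL-10, with correspondingly small differences.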